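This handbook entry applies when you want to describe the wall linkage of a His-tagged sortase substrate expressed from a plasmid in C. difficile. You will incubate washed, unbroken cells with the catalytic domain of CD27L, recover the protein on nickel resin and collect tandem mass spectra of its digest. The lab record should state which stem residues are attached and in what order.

A tetrapeptide stem missing L-Ala and an untrimmed tripeptide both add 372.164 Da.

1. Search with and without L-Ala, because this preparation yields stems beginning at D-Glu despite the enzyme's amidase annotation.
2. Fragment your anchor, because mass cannot give order and trimming is established for only one overexpressed, tagged protein in one strain.
3. Assign Glu first if Glu leaves (129.043 Da) while Ala stays, and an 89.05 Da loss supports C-terminal Ala. Assign L-Ala first only for the predicted 71.037 or 200.080 Da losses instead. Otherwise, record composition alone.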